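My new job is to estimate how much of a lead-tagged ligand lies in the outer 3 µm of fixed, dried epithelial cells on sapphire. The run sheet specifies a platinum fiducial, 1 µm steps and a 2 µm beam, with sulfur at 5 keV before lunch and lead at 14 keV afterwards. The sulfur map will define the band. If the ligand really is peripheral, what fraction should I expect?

I'll be making a mask from one exposure and applying it to the next. That works only if making the mask leaves the specimen as it was. An absorbing sample may change under the beam, while the mask preserves its old shape.

These cells sound inert, but fixed, dried cells can shrink at 5 keV. Dose is a reasonable guess at why. Peripheral lead would retreat out of my band, so the fraction would come out too low and I'd report ligand moving inward. The platinum would reveal nothing, as it doesn't move with the cell's edge. I can't put a number on the bias, and since labs disagree about the effect, I need to see whether we get it at all.

I'm changing the sheet. Photographs come first, then every 14 keV map, with full spectra saved. The 5 keV maps go last, using the briefest adequate dwell, chosen on spare cells. Afterwards I'll rephotograph and compare lengths and widths. I'll also lay the sulfur edge over the zinc edge from the lead scan. Where they are more than about 2 µm apart, I'll draw the band from the zinc map or the original photograph.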